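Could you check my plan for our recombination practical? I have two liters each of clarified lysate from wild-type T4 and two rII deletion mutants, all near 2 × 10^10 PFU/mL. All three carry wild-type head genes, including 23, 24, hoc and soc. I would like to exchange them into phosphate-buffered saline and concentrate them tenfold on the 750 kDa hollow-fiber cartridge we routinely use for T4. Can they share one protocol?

Yes, use your usual protocol for all three. A shared process becomes risky with altered heads, particularly in gp24 bypass strains that also lack Hoc. Those can lose infectivity during pumping even though the membrane retains them, so they default to size exclusion. Your rII mutants have wild-type heads, so that concern does not apply.

Concentrate each lysate to 200 mL and exchange the buffer at your established settings, sanitizing the system between strains. Plan on your normal T4 recovery, and titer the finished stocks before the practical.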